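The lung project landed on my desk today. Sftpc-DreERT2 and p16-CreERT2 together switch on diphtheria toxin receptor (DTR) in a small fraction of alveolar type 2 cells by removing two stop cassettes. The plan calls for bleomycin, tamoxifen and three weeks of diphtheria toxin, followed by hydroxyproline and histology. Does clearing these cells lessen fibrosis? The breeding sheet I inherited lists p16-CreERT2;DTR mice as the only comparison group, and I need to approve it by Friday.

A quick comparison with those mice could understate a benefit, or make harmless clearance look damaging. Dre removes its stop throughout the type 2 lineage, so all those cells depend on one remaining cassette. Any read-through could expose them to weeks of toxin injury, which mice without Dre would escape.

Unwanted killing is roughly population size × fraction recombined × probability of lethal leak. I have no leak measurements, so I should cover the largest population first. I will change the sheet to Sftpc-DreERT2;DTR littermates without Cre, on the same bleomycin, tamoxifen and toxin. Skipping either of the last two would conceal the damage. If space allows, I will also keep the original group and add double-driver mice without DTR. Otherwise, I must disclose the unmatched p16 driver.

This concern rests on sparse liver observations, so I need a lung pilot. I will give the new control genotype tamoxifen but no bleomycin, with and without toxin, and measure cell death and collagen. Then I will use the shortest effective course, or switch systems if background injury rivals the expected benefit.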